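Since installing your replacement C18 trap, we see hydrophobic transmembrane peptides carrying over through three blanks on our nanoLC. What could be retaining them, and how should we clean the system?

The new trap is the likeliest source, either because it retains these peptides more strongly or because a fitting seated badly during installation and left an unswept gap. Adsorption on the valve rotor or needle is next, followed by the analytical column.

1. Locate the source first. After a sample, run a gradient without an injection and with the loop bypassed. If it is clean but an injected blank isn't, suspect the autosampler. Otherwise, repeat with the trap bypassed to separate trap from column.
2. Remake both trap connections, checking for square, fully seated ends and the correct flow direction.
3. Disconnect the analytical column and flush the trap to waste with 50:50 isopropanol and acetonitrile containing 0.1% formic acid for 30 to 60 minutes. Reduce the flow to stay within its pressure limit, then re-equilibrate. Wash the column separately if implicated.
4. For autosampler carryover, wash the needle and loop with equal parts water, methanol, acetonitrile and isopropanol, if your system permits. Replace a scored rotor seal.
5. Add two or three rapid cycles between 5% and 90% B after each run, with the trap inline, since cycling usually clears more than one long hold.

Verify with a sample and blank, tracking your worst three peptides. If carryover persists, halve the load or switch to a C8 or C4 trap, accepting some loss of hydrophilic peptides. If refitting the old trap cures it, request a replacement.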